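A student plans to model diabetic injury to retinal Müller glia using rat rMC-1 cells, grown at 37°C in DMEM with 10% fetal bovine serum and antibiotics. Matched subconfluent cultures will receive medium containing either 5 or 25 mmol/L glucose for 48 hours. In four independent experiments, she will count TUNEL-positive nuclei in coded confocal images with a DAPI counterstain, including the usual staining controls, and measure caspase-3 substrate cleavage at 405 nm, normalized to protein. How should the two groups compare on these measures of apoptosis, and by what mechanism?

I first ask whether these cells have what a high-glucose injury model relies on: continued uptake when glucose is plentiful, and working apoptotic machinery. Müller glia take up glucose largely through insulin-independent GLUT1, so they are exposed to the excess. The rMC-1 line was immortalized with SV40 large T antigen, which restrains p53 and could blunt death compared with primary cells. To erase the response, though, it would have to block mitochondrial caspase activation broadly, and these cells retain that pathway. With 10% serum also supporting survival, I expect a modest effect.

Then I wonder about osmolarity. The extra glucose adds about 20 mOsm/L to a medium of roughly 320, an increase of around 6%. Cells generally accommodate that through volume regulation, and Müller glia are specialized for handling water and ions. Osmotic apoptosis usually takes a much larger increase, roughly 100 mOsm/L or more, so I think it an unlikely explanation. A group given 5 mmol/L glucose plus 20 mmol/L mannitol would document this, and I would expect it to resemble the low-glucose control.

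The assays themselves suit this material. TUNEL can also label necrotic DNA damage, but condensed nuclei on DAPI and a parallel rise in caspase activity would make that an implausible account of the difference.

I therefore expect the 25 mmol/L cultures to show a higher fraction of TUNEL-positive nuclei and more caspase-3-like activity per milligram of protein, with most cells still alive at 48 hours. The likeliest mechanism is metabolic: excess glucose promotes oxidative and inflammatory stress, which favors Bax over Bcl-2, releases mitochondrial cytochrome c and activates caspase-9 and then caspase-3, leading to DNA fragmentation. Her measurements would support glucose-induced apoptosis, while those upstream steps would remain an inference.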